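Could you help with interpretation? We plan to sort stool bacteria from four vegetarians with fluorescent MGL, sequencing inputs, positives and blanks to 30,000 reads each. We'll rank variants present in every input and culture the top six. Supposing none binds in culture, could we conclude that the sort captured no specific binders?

Your conclusion covers everything captured, but your tests cover only what passes an entry rule. When such a rule describes the familiar positive, unfamiliar ones disappear untested. Yeast researchers who require amyloids to smear on a gel and dissolve on boiling miss those that enter the gel only after boiling, probably because heat breaks up huge assemblies.

Your familiar positive is a resident common enough to register before sorting. Yet MGL can also pull out very rare cells, or intact contaminants bearing the right sugar. You could declare failure with real binders among your deleted rows. Even the six negatives would be inconclusive, because glycans vary with strain and growth conditions.

Retrieve variants undetected in the inputs but recurring in positives, ideally from all four donors. Give them no enrichment score, and demote those similarly abundant in blanks. Keep skin and environmental species under consideration, because an organism's source doesn't tell you whether it binds. Test pure cultures by flow cytometry at your sorting concentration, requiring inhibition by 100 mM GalNAc and by 10 mM EGTA. Report any that pass as binders detected only after sorting.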